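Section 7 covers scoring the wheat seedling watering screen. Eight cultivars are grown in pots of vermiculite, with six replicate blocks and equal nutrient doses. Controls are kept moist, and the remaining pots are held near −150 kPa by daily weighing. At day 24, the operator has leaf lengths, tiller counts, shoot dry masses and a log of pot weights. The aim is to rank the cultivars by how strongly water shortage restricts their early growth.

1. Note the growing medium. In mineral soils, even loose sandy ones, moderate drying can raise resistance enough to stunt shoots by impeding roots. Vermiculite barely hardens, so the usual interpretation holds and no separate impedance treatment is needed.

2. Check the weight log. Larger plants dry their pots sooner, and a fair ranking requires similar time at the target potential.

3. Divide each cultivar's mean leaf length in dry pots by its control mean, and repeat for tillers and shoot mass. Ratios prevent naturally small cultivars from being scored as sensitive.

4. Analyse log leaf length and log mass with block, cultivar, watering and the cultivar-by-watering interaction, treating the pot as the replicate. The interaction tests whether proportional losses differ.

5. Rank the ratios for each trait and give confidence intervals, because close neighbours may be indistinguishable. Report the lowest as the most sensitive to water shortage, stating the medium, potential and plant age, since seedling rankings need not predict yield.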